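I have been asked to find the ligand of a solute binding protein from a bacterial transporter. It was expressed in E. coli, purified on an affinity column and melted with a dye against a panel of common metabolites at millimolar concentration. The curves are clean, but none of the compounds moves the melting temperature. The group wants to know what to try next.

Flat screens can arise when a protein captures a host metabolite and keeps it through purification. I am tempted to argue that excess ligand must stabilise it anyway, as equilibrium theory predicts. Yet a true ligand can give nothing before exhaustive dialysis and around 10 °C afterwards. So I will dialyse against four successive buffer changes, stirring hard, because released ligand rebinds. Then I will repeat the same panel before adding compounds. Carryover is inferred from only a few proteins, so that retest is how I check whether stripping matters for mine.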